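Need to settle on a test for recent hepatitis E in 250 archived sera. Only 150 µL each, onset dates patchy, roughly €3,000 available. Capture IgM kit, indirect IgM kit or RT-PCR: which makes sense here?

I'd use the capture IgM kit. IgM lasts for months, which suits patchy onset dates, whereas RNA clears within weeks and suffers in storage. Indirect kits are more vulnerable to IgG competition and rheumatoid factor.

Wantai's is well established and takes 10 µL per well. Buy four plates, three to screen singly and one to repeat positives and borderlines in duplicate. Allow roughly €1,500 to €2,000, but get a quote. Since kit controls may not test every reagent, run an independently confirmed, weak hepatitis E IgM serum beforehand and on every plate. Accept negatives only when it reads positive.

Spend the remainder on RT-PCR for a subset of reactive sera, remembering that a negative won't exclude recent infection. PCR should come first for immunocompromised patients, who may not make antibody.

At the first thaw, take 40 µL for serology and freeze the rest at -80 °C for extraction.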